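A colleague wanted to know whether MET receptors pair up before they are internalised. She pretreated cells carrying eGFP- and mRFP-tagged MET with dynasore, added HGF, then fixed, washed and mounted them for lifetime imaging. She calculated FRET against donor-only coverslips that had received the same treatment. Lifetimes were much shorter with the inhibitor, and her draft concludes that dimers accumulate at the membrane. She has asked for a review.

Matching the donor reference to the treatment is standard, but cannot reliably remove dynasore's own fluorescence, whose share varies with cell brightness. The drug can outlast fixation and washing, spread through mountant and cut apparent eGFP lifetime to roughly a third, resembling strong FRET.

How often this happens is uncertain. Before claiming dimers, she should mount cell-free, untransfected and donor-only samples with drug or vehicle, then inspect raw green and red images. Glow between cells or shortened donor-only lifetimes would favour switching to dynamin knockdown. She should also measure acceptor anisotropy under polarised donor excitation: FRET lowers it, so a rise suggests artefact.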